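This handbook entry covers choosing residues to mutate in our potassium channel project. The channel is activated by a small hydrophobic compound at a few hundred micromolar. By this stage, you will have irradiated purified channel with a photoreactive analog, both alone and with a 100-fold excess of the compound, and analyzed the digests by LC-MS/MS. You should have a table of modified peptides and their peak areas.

The customary filter discards whatever the parent compound fails to protect, but a real site can stay labeled. At equilibrium, the fraction remaining is (1 + P/Kp)/(1 + P/Kp + L/KL), for free probe P, free parent L, and their dissociation constants Kp and KL. If P/Kp is 10 and L/KL is 2, about 85% remains. The two molecules may also share a pocket.

1. List all confident adducts, and mark uncovered regions untested, because labeling there is invisible.
2. Plot labeled/(labeled + unlabeled) area from 3 to 100 μM probe. Favor early plateaus, because linear growth suggests weak or nonspecific binding.
3. Replicate competition at low probe concentration, where displacement is easiest.
4. Rank protected, early-saturating sites first, reproducible unprotected ones second, and nonsaturating sites last. The second tier is unresolved, so advance it only with structural or functional support. Demote domains the response doesn't require.
5. Dock both compounds in the activated state, because adducts can lie 5–11 Å from the pocket.
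6. Mutate the lining and measure baseline current and activation. Leftover activation may indicate a second-tier site.
7. Confirm that any known site survives your ranking, because how often competition misses sites is unknown.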